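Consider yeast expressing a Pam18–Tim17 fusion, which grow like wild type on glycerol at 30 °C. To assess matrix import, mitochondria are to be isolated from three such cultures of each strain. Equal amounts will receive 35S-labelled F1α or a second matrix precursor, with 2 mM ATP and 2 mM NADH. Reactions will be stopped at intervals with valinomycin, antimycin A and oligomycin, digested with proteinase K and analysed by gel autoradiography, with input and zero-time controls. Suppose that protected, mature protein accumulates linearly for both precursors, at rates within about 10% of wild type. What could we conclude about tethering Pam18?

Your signal requires the precursor to reach the matrix processing peptidase and move far enough inward to escape proteinase K. For a matrix protein such as F1α, that needs both the membrane potential and the Hsp70 motor that Pam18 stimulates. Protease-resistant aggregates would remain precursor-sized and would not accumulate as a mature band from zero time. If Pam18 were inactive, protected mature protein would fall sharply.

The main way to get a normal signal from an inactive fusion is for free Pam18 to do the work, supplied by either a remaining gene copy or linker cleavage. I take it that the fusion replaces the native genes. Cleavage would then have to release enough Pam18 to sustain both respiratory growth and nearly normal import. That is possible but not the likeliest explanation, and a Pam18 immunoblot of these mitochondria would reveal an appreciable free pool.

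The assay could also hide a modest defect, because radiolabelled precursor is present in trace amounts and does not saturate the translocases. However, you are comparing rates in the linear phase, so a plateau is not concealing a difference, and two precursors agree with the growth result. Spare capacity could mask a lower maximum throughput or weaker unfolding of tightly folded domains, but is unlikely to hide a substantial failure of ordinary import.

Provided the fusion is intact and is the only source of Pam18, you could conclude that tethering it to Tim17 leaves matrix import of these precursors essentially normal under energized conditions. Pam18 therefore need not leave Tim17 entirely to support the motor, although the linker may still allow local movement. Lateral release into the inner membrane is a separate question, which would need a stop-transfer precursor.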